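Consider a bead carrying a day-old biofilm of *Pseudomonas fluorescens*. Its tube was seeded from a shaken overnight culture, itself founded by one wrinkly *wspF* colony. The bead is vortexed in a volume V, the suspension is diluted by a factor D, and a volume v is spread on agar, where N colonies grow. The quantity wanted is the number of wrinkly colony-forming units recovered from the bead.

A wrinkly founder can leave many smooth descendants within two days, probably through suppressors that remove the burden of excess matrix. Both kinds can occupy a bead, so N = W + S, where W and S are the wrinkly and smooth colony counts.

The plate samples a proportion v/(DV) of the harvest. Total colony-forming units are therefore NDV/v, whereas wrinkly units are WDV/v.

Define the smooth fraction as f = S/N. Then W = N(1 − f), and using N in place of W inflates the answer by 1/(1 − f). When f is one-third, a plausible size, the inflation is 1.5-fold. Typical values are poorly established, so obtain f by scoring both forms in every replicate. Disperse the cells well, because wrinkly clumps lower W and raise f.

The harvest alone cannot show when the mixture arose, so plate the inoculum and find its fraction, f₀. A large f₀ places accumulation before the assay, while f above f₀ indicates further enrichment during it. Report both fractions with the total and wrinkly counts.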